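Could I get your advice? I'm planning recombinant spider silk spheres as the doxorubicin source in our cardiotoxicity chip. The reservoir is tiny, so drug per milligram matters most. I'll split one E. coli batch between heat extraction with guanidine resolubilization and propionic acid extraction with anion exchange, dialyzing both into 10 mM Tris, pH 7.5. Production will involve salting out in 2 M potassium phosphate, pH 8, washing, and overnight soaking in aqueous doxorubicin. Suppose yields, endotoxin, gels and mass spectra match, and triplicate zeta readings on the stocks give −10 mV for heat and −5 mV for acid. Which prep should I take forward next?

Doxorubicin is mostly positively charged near neutral pH, so the more negative heat prep looks attractive. Matching yields and endotoxin remove two practical reasons to prefer either route, while matching gels and mass spectra argue against truncation or covalent modification. That leaves the choice resting on whether five millivolts between soluble stocks predicts the capacity of washed spheres.

Measurement noise is one concern, because soluble proteins scatter weakly and zeta readings near zero are difficult. However, your buffers match, and I am willing to assume the triplicates are tight. Even a perfectly real difference would only describe the molecules or small aggregates in those stocks. In 2 M phosphate, the silk separates into a dense phase and builds beta sheets, changing which groups are exposed and which ions are retained. The charge ranking could shrink or reverse. During an overnight soak, doxorubicin can also diffuse inward and bind hydrophobically, so internal packing matters alongside surface charge.

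Could dialysis have made the two preps equivalent anyway? It removes free guanidine and propionate, but need not erase differences in conformation or aggregation, which denaturing gels and mass spectra would miss. Anion exchange may also remove bound polyanions that survive the heat route. Either difference could alter assembly, giving spheres of different size, density and drug capacity from the same sequence. Nothing you have measured tells us which direction that would take.

I would take both preps through one small sphere production before choosing. Make three independent precipitations of each at the same protein concentration, then wash and soak them identically, with enough doxorubicin that neither exhausts the supply. After the rinse you will use for the chip, extract the retained drug and express it per milligram of recovered spheres. Carry a silk-free tube through everything, since doxorubicin can stick to plastic or precipitate and mimic loading. Scale up whichever holds more. I am fairly confident the stock readings cannot settle this, and the acid prep could well win.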